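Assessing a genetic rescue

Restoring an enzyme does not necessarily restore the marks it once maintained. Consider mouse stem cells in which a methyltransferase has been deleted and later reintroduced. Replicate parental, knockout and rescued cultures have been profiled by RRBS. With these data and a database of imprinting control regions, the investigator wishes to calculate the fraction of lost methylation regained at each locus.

The natural first move is to discard CpGs outside the database intervals. Because annotations can fragment or clip the real region, recovery may then rest on a stray site while most evidence goes unused. Examine the intervening DNA and 1–2 kb flanks first. Unite or lengthen intervals only through adjoining CpGs that are reproducibly about half methylated in parental cells and severely depleted in knockouts. Hold these limits constant, average the adequately covered sites, and calculate (rescued − knockout) / (parental − knockout) under both definitions. Global demethylation makes loss less specific, so confirm important additions with allele-specific data.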